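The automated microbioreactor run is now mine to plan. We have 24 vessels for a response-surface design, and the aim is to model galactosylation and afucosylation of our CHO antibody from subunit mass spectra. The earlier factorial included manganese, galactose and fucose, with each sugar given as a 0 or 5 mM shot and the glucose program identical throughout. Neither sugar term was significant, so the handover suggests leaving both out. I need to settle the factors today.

I cannot drop those terms yet. The model only covers little shots on top of full glucose, and either sugar might work once it displaces a real portion of the feed. Better statistics would not repair that narrow range.

I will redefine both factors as mass fractions of the normal glucose dose, S. At each feed from day 4, the robot will deliver g × S galactose, u × S fucose and (1 − g − u) × S glucose. I will let g reach 0.83 and u reach 0.67, constrain their sum to below about 0.85, and include glucose-only vessels. Manganese can remain a bolus.

Automatic glucose top-ups would distort my factors, so I will disable them and reduce replacement if glucose is running out. I will also log viability, osmolality and titer, and exclude high-mannose species from afucosylation. The winner is the least replacement that does the job.

This does not work in everyone's hands, and amount or schedule could explain it as well as ratio. I am reserving vessels to repeat selected sugar schedules with glucose left whole.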